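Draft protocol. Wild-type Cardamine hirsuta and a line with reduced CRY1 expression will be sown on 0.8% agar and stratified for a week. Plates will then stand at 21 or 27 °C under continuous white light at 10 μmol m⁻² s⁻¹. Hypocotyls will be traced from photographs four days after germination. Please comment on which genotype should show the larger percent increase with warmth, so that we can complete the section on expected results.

Comments. The draft asks for a regulator's effect on one response in a single environment. When a regulator sits where two signals meet, its apparent effect can change in size, or even in sign, with the background conditions. One environment cannot establish its general role.

CRY1 is a light receptor that inhibits the growth promoter PIF4, so the natural prediction is a larger response in the knockdown. In Columbia Arabidopsis warmed from germination, cry1 mutants do respond more at 100 μmol m⁻² s⁻¹, where wild type hardly responds. At your intensity, though, wild type responds strongly and cry1 less, as also happens at 100 after four cool days. This switch is thinly documented and has no established explanation.

I therefore suspect that your wild type will lead, but Cardamine needs its own check. Taken alone, that result could be misread as proof that CRY1 promotes warm signaling, or that the knockdown has failed. Treat intensity, schedule and photoperiod as one choice:

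1. Run both genotypes from germination at 10, 40 and 100. If the pattern carries over, their order should switch as the light increases.
2. At 100, add four days at 21 °C followed by four at the assigned temperature.
3. Test short days separately before extending any claim to them, since Arabidopsis can respond strongly there even at 150.
4. Use at least 30 seedlings per group and three biological replicates.
5. State the outcome for each regime, with absolute lengths, because a tall cool control lowers the percentage.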